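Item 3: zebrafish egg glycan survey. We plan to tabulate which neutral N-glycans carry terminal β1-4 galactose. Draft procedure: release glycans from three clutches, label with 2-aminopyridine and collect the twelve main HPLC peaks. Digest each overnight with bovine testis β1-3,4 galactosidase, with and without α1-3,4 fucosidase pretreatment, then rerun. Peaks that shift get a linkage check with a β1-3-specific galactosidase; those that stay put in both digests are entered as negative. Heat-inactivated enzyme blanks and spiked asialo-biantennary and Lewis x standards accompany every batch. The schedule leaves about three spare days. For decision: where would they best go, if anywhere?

An HPLC shift records that an enzyme removed something from a labelled glycan. An unmoved peak records only that nothing was removed, yet the table would enter it as lacking terminal β1-4 galactose. That requires active enzymes, a detectable change in retention, and susceptibility of every such galactose in these eggs.

The spiked standards demonstrate activity and detectable shifts in each batch, and heat-inactivated blanks cover changes unrelated to digestion. The β1-3-specific enzyme addresses the linkage ambiguity among peaks that move. Ordinary Lewis x, in which fucose shields the galactose, is handled by the pretreatment. More clutches or more of these controls would gain little.

Susceptibility, however, has been shown only for two familiar structures. Exoglycosidases are sensitive to neighbouring residues, and fish glycans can carry antennae unlike the mammalian standards, including an additional β1-4 galactose on the galactose of a Lewis x unit. Such an extension could keep the fucosidase from its target, while the retained fucose or the unusual galactose-to-galactose bond could hinder the galactosidase. A glycan with exactly the feature being surveyed might then stay put in both digests while every control behaved perfectly. Whether these enzymes would fail on it is uncertain, but the draft cannot distinguish resistance from absence, and negatives receive no further examination.

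Longer digestion would leave the same ambiguity. Mass spectrometry does not depend on enzyme access, and at most twelve already collected fractions are involved. Fragmentation can distinguish an oligomannose structure or a bare GlcNAc antenna from an antenna bearing hexose, although it will not by itself establish that hexose's identity and linkage.

The three days are best spent on tandem mass spectrometry of the peaks that stay put. Those that prove to be oligomannose, or have no hexose beyond their antennal GlcNAc, can be entered as negative. Any with hexose-capped antennae, or left unanalysed when time runs out, should be entered as enzyme-resistant and unresolved, pending linkage analysis.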